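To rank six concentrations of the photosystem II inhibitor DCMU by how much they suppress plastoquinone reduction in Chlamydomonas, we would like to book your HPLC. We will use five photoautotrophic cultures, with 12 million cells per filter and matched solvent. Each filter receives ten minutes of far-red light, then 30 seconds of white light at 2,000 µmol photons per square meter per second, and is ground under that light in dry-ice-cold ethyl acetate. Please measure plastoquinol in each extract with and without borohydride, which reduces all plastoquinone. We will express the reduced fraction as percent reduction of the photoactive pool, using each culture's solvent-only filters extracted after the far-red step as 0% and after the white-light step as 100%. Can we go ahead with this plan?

Far-red light oxidizes plastoquinone by driving photosystem I in preference to photosystem II, a calibration that comes from leaves. Chlamydomonas has more active nonphotochemical reduction of the pool, which could leave the zero point partly reduced. That inflow is greatest with acetate or anoxia, however, and these cells are photoautotrophic and exposed on filters. Ten minutes of photosystem I turnover should outpace it. Any small remainder could put strongly inhibited samples slightly below 0%, but every dose within a culture has the same baseline subtracted and is divided by the same span, so their order cannot change.

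The upper reference requires light to reach all the cells. Twelve million cells contain a few tens of micrograms of chlorophyll, which on an ordinary filter is no more per area than in a leaf. At 2,000 µmol photons per square meter per second, 30 seconds allows far more photosystem II turnovers than are needed to fill the pool. Uninhibited centers may keep it nearly full at low DCMU doses, but a resulting tie would correctly show that those doses barely suppress reduction under this light.

The redox state could also shift during sampling, because the pool turns over quickly once illumination stops. Grinding under the same light in dry-ice-cold ethyl acetate avoids a dark interval, halts the enzymes and slows oxidation of plastoquinol by air. Plastoquinone stored outside the thylakoids will be extracted too, but it should change little in 30 seconds. It therefore contributes equally to the samples and both references and cancels on scaling, while the borohydride measurement corrects for differences in total recovery between filters.

None of these effects is likely to distort the ranking, and five cultures, each with its own references and matched solvent, give reasonable replication. The work can go ahead as planned.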